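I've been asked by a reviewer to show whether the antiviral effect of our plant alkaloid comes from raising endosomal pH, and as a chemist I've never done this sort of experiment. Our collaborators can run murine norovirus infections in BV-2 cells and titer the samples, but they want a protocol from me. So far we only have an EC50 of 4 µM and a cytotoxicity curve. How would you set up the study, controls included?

I'd measure endosomal pH directly and test whether raising it with known drugs inhibits your virus. Murine norovirus entry is generally considered pH independent, so the answer may well be no, which would still satisfy the reviewer's question.

1. Use the alkaloid at 1, 4, 12 and 40 µM, omitting doses that leave viability below about 90%. Include matched solvent, with 50 nM bafilomycin A1 and 20 mM ammonium chloride as pH-raising controls. Run triplicate wells on three separate days, with parallel viability measurements.
2. Treat uninfected BV-2 cells for 1 and 12 hours, adding 50 nM LysoTracker Red for the last 30 minutes. Read live by microscopy or flow cytometry with drugs still present, as weak bases wash out quickly. Include compound without dye, since many alkaloids fluoresce. If the signal falls, confirm with a calibrated ratiometric dextran probe, which gives actual pH.
3. Pretreat cells for an hour, infect at 5 infectious units per cell for an hour, wash and restore the drugs. Freeze samples immediately after washing and at 12 hours, then titer by plaque assay or TCID50. Check that carried-over compound doesn't affect the titration.
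4. In parallel, give the alkaloid only from 1 hour before to 2 hours after infection, or only from 2 or 4 hours onwards. Full activity on late addition argues against an entry block. Give the control drugs on the same schedules, and add a start for all three midway through the rise in viral RNA. Continuous treatment can miss a later sensitive step, though whether it does for norovirus is uncertain.
5. Test an acid-dependent virus, such as VSV or a VSV-G pseudotype, in the same cells. Both control drugs should block it, which makes a negative norovirus result interpretable.

If the control drugs raise pH but spare norovirus on the schedules where your compound works, raised pH is unlikely to explain its activity, even if it also dims LysoTracker. Unchanged pH at antiviral doses argues against it too. Support would require pH and antiviral effects at similar doses, with both control drugs also inhibiting, and even then I'd write "consistent with". If time is short, steps 2 and 3 are the essential ones, but they alone can't show that the virus never needs low pH.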